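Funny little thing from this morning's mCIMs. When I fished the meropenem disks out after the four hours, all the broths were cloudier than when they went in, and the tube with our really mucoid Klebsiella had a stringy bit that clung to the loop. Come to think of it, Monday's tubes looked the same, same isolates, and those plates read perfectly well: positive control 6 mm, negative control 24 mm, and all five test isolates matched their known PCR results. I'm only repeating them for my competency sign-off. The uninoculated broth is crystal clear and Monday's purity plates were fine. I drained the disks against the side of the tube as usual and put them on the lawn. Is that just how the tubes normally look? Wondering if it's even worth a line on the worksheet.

Yes, that's how they normally look. You've put a loopful of live organisms into rich broth and kept it warm for four hours, so extra cloudiness is expected, even with a meropenem disk in there. The stringy bit fits with capsular material from your mucoid Klebsiella. With clear uninoculated broth, clean purity plates and correct results from identical-looking tubes on Monday, there's nothing to chase.

It doesn't need a line on the worksheet, since the broth's appearance plays no part in the result. Read today's plates at the usual 18 to 24 hours and record the control and test zones for your sign-off.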